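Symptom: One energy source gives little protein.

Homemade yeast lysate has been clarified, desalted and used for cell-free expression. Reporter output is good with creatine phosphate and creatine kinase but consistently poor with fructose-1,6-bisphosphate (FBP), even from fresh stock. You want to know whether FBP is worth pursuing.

The telling detail is the desalting, which probably washes out small molecules that glycolysis needs to make ATP from FBP. Creatine kinase bypasses that pathway.

Prepare lysate again without gel filtration or dialysis, and retest both sources at 20 mM in 35% lysate, alongside a desalted portion. In Pichia, FBP may then lead by about twofold, although evidence is sparse and you should check several batches with one reporter. Replenishing NAD and phosphate apparently cannot stand in for the new preparation, and NAD may make crude reactions worse.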